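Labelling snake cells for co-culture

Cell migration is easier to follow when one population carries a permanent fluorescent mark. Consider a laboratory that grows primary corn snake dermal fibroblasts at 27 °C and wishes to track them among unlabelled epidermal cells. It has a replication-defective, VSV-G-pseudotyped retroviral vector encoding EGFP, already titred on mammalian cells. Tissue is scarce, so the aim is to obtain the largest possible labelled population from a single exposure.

Growth and infection each need their own choice of temperature. Leaving the culture at 27 °C avoids heat stress, but is likely to waste much of the vector, whose machinery comes from viruses of mammals. Sea turtle fibroblasts withstand a night at 37 °C and take up genes considerably better for it. Whether snake cells do likewise is uncertain, so begin with a pilot at biosafety level 2.

Prepare replicate wells at about 40% confluence for 27, 30 and 37 °C. Add equal parts filtered supernatant and complete medium, with 4–8 µg/mL polybrene, using one batch throughout. Each temperature also needs a medium-only well to reveal heat injury and a polybrene-only well to reveal reagent toxicity. After 16 hours, feed all wells with fresh medium and return them to 27 °C.

Examine fluorescence after three days and once more at five to seven days. Adopt the condition producing the most viable labelled cells that go on to divide. If 37 °C causes damage, shorten the exposure or settle for 30 °C. Routine culture remains at 27 °C in every case.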